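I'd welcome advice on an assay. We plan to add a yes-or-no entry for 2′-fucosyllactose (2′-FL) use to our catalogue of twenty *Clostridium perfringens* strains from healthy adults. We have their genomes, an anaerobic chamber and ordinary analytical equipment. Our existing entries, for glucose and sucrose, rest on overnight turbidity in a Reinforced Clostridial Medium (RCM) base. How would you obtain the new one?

A yes-or-no entry drops the circumstances of the test. If a trait appears only under some circumstances, an arbitrary choice of recipe then gets recorded as a permanent property of the strain.

Extending your RCM routine invites that error. *C. perfringens* can show no growth advantage from 2′-FL in RCM although it consumes the sugar in yeast-Casitone medium. We don't know why, and few conditions have been examined, but your catalogue could fill with false noes. Success with simpler sugars is no assurance, as this one takes additional enzymes.

Set up glucose-free RCM and yeast-Casitone side by side. The latter is YCFA without fatty acids, based on 10 g/L Casitone and 2.5 g/L yeast extract. Use 1% 2′-FL, with no-sugar, glucose and uninoculated controls in each, and allow 48 hours for slow starters. Then check the remaining sugar by thin-layer chromatography and measure acids, even where growth looks unchanged.

Enter "user", with the medium and extent, when sugar loss comes with extra growth or fermentation. Replace "no" with "use not detected", and reserve it for strains that leave the sugar intact in both media while a known user consumes it.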